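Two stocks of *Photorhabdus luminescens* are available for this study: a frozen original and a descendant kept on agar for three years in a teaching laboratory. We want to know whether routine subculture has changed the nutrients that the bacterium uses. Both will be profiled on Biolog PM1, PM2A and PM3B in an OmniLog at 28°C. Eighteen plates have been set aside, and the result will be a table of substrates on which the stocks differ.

Flat Biolog curves from *Photorhabdus* can reflect the inoculating fluid, because standard IF-0a is reported to inhibit the organism's growth and respiration. Strains tested so far are also unable to use inorganic nitrogen. Under the default protocol, shared false negatives could make our stocks look alike, so we will replace the fluid before adjusting anything else.

**Media.** The base will be sterile, ammonium-free M9 at pH 6.8, comprising 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, with 1× Dye Mix A and no vitamins. The mix for PM1 and PM2A will contain 0.05% w/v Casamino Acids as organic nitrogen. The PM3B mix will contain 20 mM D-mannose and no Casamino Acids.

**Validation.** The recipe rests on very few strains and is not known to be optimal. Each stock will therefore be piloted in M9 and IF-0a, with mannose and Casamino Acids in both and with dye and cell numbers held constant. Reduced color in IF-0a will indicate an effect of the base. Since amino acids can raise background by supplying carbon, we will also titrate Casamino Acids and adopt the lowest level giving strong color with mannose and little in its absence. The nitrogen mix will be checked with and without glutamine. Ammonium will not serve as a positive control.

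**Inoculation.** Colonies grown on LB agar for 48 hours will be swabbed into the appropriate mix to 85% transmittance. For every plate, 0.12 mL will be diluted to a total of 12 mL and dispensed at 100 µL per well. Triplicate plates will be read at 15-minute intervals over 48 hours.

**Scoring.** A positive call will require replicate curves consistently above their plate's negative control. Substrates that are reproducibly positive in one stock and negative in the other will be reported as differences in respiration.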